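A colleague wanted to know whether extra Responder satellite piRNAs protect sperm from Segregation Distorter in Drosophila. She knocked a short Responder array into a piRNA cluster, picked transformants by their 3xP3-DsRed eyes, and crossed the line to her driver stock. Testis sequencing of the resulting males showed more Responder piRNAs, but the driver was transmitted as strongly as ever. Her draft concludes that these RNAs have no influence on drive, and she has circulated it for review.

The conclusion is premature because DsRed is still in the cluster. Its strong promoter may leave the RNAs countable but inactive, which sequencing cannot reveal. Evidence for this rests on one construct, but checking is cheap. Remove the marker with Cre if it is loxP-flanked, or otherwise by editing. Verify by PCR that the array remains, then retest parental, marked and marker-free chromosomes in one background. Corroborate by raising the RNAs from native Responder. Kipferl knockout counts only once replicated sequencing shows that these small RNAs rise in testes of the genotype being scored.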